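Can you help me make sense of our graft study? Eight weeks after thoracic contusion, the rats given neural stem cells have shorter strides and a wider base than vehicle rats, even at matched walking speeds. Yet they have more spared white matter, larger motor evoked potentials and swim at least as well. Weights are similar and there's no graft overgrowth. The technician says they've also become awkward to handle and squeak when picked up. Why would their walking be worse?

My best bet is that the grafts have caused neuropathic pain, and the rats are walking guardedly. Guarding can shorten strides and widen the base, so the group with better motor capacity can look worse on a walkway. Squeaking on handling suggests allodynia, which neural stem cell grafts can cause, probably through astrocytic differentiation and sensory fibre sprouting. It would also explain why swimming, which unloads the paws and trunk, is preserved.

Have the vet assess them now, including for bladder problems, sores and painful joints. Then, blind to group:

- Test von Frey thresholds and brush, heat and cold responses on all paws and the trunk around the injury, as thermal and mechanical sensitivity can change separately. Score escape, licking and vocalisation, since withdrawal alone can reflect hyperreflexia or be reduced by weakness.
- Record gait in both groups before and about an hour after gabapentin (around 30 to 50 mg/kg intraperitoneally, with approval) or saline, in a crossover. Match speeds and watch for sedation. Selective improvement in grafted rats would support pain, although gabapentin also eases spasticity.
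- Stain the dorsal horn for CGRP, GFAP and Iba1, check graft cell fate, and relate these to each rat's sensitivity.

If sensory tests are normal, look next for spasticity, using H-reflex rate-dependent depression, then for poor proprioception or trunk control, using a horizontal ladder. One negative gabapentin trial would not exclude pain.

Do the behavioural work before perfusing any more animals, because you may have real motor repair masked by an adverse effect that needs reporting. If they are hypersensitive, judge motor capacity by swim speed and an endpoint rotarod test, and report gait and pain separately.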